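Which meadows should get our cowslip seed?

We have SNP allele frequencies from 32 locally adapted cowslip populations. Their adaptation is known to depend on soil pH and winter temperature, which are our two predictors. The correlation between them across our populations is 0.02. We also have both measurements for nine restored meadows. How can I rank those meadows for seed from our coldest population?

Most people would fit both variables in one latent factor mixed model (LFMM) and calculate geometric genomic offsets, and that is right here. Fitting variables separately can help when they are correlated and populations are few, because a joint model then divides their effects noisily. Your correlation of 0.02 leaves essentially nothing to disentangle.

Standardize both predictors, fit them together, and extract the effect matrix B for your L SNPs. For each meadow's standardized difference d from the source, calculate dᵀBᵀBd/L. Favor the meadows with the lowest values.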